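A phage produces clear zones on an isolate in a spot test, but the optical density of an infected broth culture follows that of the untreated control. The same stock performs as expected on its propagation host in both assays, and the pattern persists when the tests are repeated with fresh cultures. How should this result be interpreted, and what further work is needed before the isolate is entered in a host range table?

Treat this as clearing without confirmed productive infection. The likeliest explanation is lysis from without or abortive infection at the high dose in a spot. Capsule depolymerase or bacteriocins in the lysate, or true infection that is inefficient in broth, could also produce it.

- Plate tenfold dilutions on the isolate and propagation host in triplicate. Individual plaques demonstrate replication and give an efficiency of plating, whereas zones that simply fade suggest nonproductive clearing.
- Infect broth at a multiplicity of about 0.01 and titre on the propagation host at 0, 6 and 24 hours, against a cell-free control, to detect amplification that turbidity misses.
- Spot phage-free host filtrate to check for bacteriocins.

If plaques or amplification appear, enter the isolate as productively infected without suppression in broth. Otherwise record "clearing only" and exclude it from the productive host range.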